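# Flies visit and linger at plain agar far more than at water

In fly bait-choice assays, water is the usual negative control, and plain agar is expected to be equally inert. Yet *Drosophila suzukii* offered both visit agar at least five times as often and spend over ten times as long on it. This holds for starved, mated females of both seasonal morphs of one laboratory strain, given 20 µl droplets on strawberry leaflets in small cages for three hours at 20 °C. Whether it extends to other flies or field conditions isn't established.

Food baits do not always stand out against agar. The protein lure combi-protec does not clearly exceed it in visits or contact time in either morph, nor does yeast in summer morphs. That does not make them equivalent, since the averages favor the baits, roughly twofold for contact time. Winter morphs strongly prefer yeast to agar and seldom visit agar beside either food.

One guess is that flies investigate any persistent, moist, visible droplet. Water evaporates after 60–90 minutes, as does combi-protec, whose residue flies still eat. However, unquantified evidence suggests that responses are similar before drying, so evaporation may not explain the gap. Agar could also have its own taste or odor, making it a weak bait that masks real effects.

Start by pairing each bait directly with an equal-volume agar droplet. This is workable, although it isn't established that agar gives a truer verdict than water. Confirm that you can detect a known preference, such as that of winter morphs for yeast. This shows only that the assay detects strong preferences.

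Alongside this, run agar against water to measure the response to the blank itself. A clear gap tells you that your blanks are not interchangeable. Do not subtract that response from other pairings, because visits to agar vary with what sits beside it.

Check without flies that agar droplets keep their shape for the full assay. Try about 12% first, because the behavior described here applies to that concentration and isn't established for weaker gels.

To choose your blank whatever the cause, run about eight arenas each of agar against topped-up water, bait against topped-up water, and bait against agar. If agar and water draw similar responses, water is still an adequate control, so keep it and replenish it. If agar wins and changes your verdict on the bait, report both blanks and try an inert bead to see whether any object draws the same response.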